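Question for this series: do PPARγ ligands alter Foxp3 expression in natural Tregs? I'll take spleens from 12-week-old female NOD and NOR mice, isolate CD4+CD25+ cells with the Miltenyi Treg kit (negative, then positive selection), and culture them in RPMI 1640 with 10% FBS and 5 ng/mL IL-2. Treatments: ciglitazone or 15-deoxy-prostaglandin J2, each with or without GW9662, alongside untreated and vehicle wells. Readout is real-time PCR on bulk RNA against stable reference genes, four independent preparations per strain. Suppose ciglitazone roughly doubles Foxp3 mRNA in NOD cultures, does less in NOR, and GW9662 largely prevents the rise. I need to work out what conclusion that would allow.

The kit relies on a property of ordinary, unimmunised mouse spleen: most CD4 cells with substantial CD25 are Foxp3-positive Tregs. Your NOD mice will have insulitis at 12 weeks, so it is fair to ask whether activated conventional cells break that assumption. However, the autoimmune response is concentrated in the islets and their draining nodes, and the splenic CD4+CD25+ population remains predominantly regulatory. The depletion step also removes most other lineages. I'd expect roughly 80 to 90% Tregs in a good preparation from either strain.

At that purity, contaminants would struggle to produce your result. They contribute very little Foxp3 mRNA, and losing all of them would raise the normalised signal only about 1.1 to 1.25-fold. A doubling through selective survival would require vehicle cultures to be at most half Tregs at harvest, which is unlikely in a short culture with IL-2. New Foxp3 induction in conventional mouse cells generally needs TCR stimulation and TGF-β, and you add neither. A Foxp3 and viability stain at harvest would document this easily.

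The other concern is that ciglitazone has PPARγ-independent effects. For those to explain the rise, GW9662 would have to cancel it by an unrelated route, such as lowering Foxp3 by itself. That is less likely than ordinary antagonism, and a GW9662-only well would check it.

You could reasonably conclude that ciglitazone raises Foxp3 mRNA about twofold in cultured NOD splenic Tregs, most likely through PPARγ. The smaller NOR response suggests a strain difference, provided the direct comparison of responses supports it. The conclusion applies to ciglitazone, with the prostaglandin judged on its own results, and it doesn't yet establish more Foxp3 protein, stronger suppression or direct action at the Foxp3 gene.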